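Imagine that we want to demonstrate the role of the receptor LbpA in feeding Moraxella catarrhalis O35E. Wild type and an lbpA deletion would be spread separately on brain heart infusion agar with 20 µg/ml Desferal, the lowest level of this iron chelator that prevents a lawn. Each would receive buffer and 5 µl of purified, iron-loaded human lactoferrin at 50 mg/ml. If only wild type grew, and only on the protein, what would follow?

Start with the possible supplies of iron. Call the supply from the agar A, that from the spot through the receptor R, and that from the spot by other routes N. Visible growth requires some threshold T.

A clear background shows that A < T. Wild-type growth on the spot shows that A + R + N ≥ T. These two observations cannot establish that R matters, because A + N might already reach T. The missing condition is A + N < T, which is exactly what failure of the receptor deletion shows.

That condition breaks down for human transferrin in O35E on this agar. At 20 µg/ml, cells lacking its receptor, TbpA, grow like wild type, and 30–50 µg/ml is needed to stop them.

Here the protein is lactoferrin, on which O35E without LbpA already fails at 20 µg/ml. The supposed result satisfies all three inequalities, so extra chelator would add nothing to the argument. Use the plates as planned, and read that result as LbpA-dependent use of lactoferrin.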